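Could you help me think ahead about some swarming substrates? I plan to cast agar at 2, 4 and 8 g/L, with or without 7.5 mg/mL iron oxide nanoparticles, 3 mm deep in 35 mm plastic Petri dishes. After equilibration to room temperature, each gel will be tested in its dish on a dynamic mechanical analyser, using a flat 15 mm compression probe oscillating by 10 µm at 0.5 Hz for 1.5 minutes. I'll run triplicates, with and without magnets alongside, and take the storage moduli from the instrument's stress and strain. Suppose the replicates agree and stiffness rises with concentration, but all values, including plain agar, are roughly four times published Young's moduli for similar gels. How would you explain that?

The most likely explanation is that you are measuring the stiffness of a thin, confined layer, which is much greater than the Young's modulus of the agar itself.

Your probe is five times as wide as the gel is deep. Agar is nearly incompressible over a two-second cycle, because water has little time to drain, so the gel must squeeze sideways to let the probe down. The rigid dish floor, the probe face and the surrounding gel all resist that movement. The instrument's simple stress-over-strain calculation assumes that the sample can spread freely.

For a disc gripped at both faces, the apparent modulus is roughly E × (1 + a²/2h²), where a is the radius and h the thickness. With 7.5 mm and 3 mm, that gives about 4.1 times E. Your geometry differs somewhat, and slip would lower the factor, but confinement is large enough to explain the whole discrepancy. It also explains why plain agar is affected and why the replicates agree, since every dish has the same geometry.

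Comparisons among concentrations, nanoparticles and magnet conditions should remain useful if depth and contact are consistent, but report these values as apparent moduli. To confirm the cause, cast one formulation at several depths, and the reading should fall as depth increases. For material values, apply a finite-thickness correction for a flat punch, or use shear rheometry and take E as roughly 3G.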